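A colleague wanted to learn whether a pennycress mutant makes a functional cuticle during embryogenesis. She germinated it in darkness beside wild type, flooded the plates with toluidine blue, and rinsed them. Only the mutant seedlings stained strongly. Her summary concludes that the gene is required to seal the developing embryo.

That conclusion needs embryo staining, because a barrier can hold within the seed and fail after germination. Dissect uninjured, stage-matched embryos that are full-sized but undried. Give them one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, rinse five times, and compare many per genotype. These conditions come from Arabidopsis, where normal embryos stay permeable until about mid torpedo, so first use an age series to establish when wild-type pennycress excludes dye. Excess staining in mutant embryos would support her claim, while pale embryos would suggest later failure.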